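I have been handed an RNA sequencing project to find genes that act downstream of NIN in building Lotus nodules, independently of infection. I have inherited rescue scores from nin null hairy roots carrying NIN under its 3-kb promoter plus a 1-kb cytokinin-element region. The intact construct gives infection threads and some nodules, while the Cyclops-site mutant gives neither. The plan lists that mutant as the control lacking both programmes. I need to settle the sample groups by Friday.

I cannot define groups from those scores yet. The 1-kb enhancer is barely sufficient, so it can make the Cyclops site look essential for organogenesis. With about 5 kb, I expect the mutant to lose root hair threads but still make nodules, which is the very tissue I need. I will rebuild both constructs with the 472-bp core plus roughly 2.4 kb upstream and 2.2 kb downstream. Then I will score threads, total nodules and infected nodules using fluorescent rhizobia, confirm by sectioning, and only afterwards choose samples for sequencing.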